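A hasty reader of a fungal sequencing survey takes a missing genus to be absent. It may actually dominate the sample. Read quality collapses in certain fungi, for reasons unknown, and routine processing throws those reads away. Any acceptance rule can skew a census if one class fails it more often.

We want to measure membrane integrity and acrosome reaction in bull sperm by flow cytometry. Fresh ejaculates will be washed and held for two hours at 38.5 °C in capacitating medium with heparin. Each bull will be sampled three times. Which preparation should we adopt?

The cytometer's acceptance rule is that cells arrive singly. Motile stallion sperm fail it in capacitating medium because they agglutinate, so live staining puts integrity 20–30 points too low and total acrosome reaction too high. Suspect the same in bulls, with healthy sperm going missing like the genus, although this needs confirming. Reads can be rescued by trimming, but breaking up clumps damages live membranes, so fixation must precede the rescue.

1. Measure total motility and look for head-to-head clumps.
2. Apply fixable viability dye for 30 minutes, then fix in 2% paraformaldehyde.
3. Wash, give ten minutes in 1% Triton X-100, wash, and stain acrosomes in Accumax.
4. In a pilot, run a live-stained aliquot alongside. Adopt fixation if live staining falls well short of motility while the fixed result approaches or exceeds it.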